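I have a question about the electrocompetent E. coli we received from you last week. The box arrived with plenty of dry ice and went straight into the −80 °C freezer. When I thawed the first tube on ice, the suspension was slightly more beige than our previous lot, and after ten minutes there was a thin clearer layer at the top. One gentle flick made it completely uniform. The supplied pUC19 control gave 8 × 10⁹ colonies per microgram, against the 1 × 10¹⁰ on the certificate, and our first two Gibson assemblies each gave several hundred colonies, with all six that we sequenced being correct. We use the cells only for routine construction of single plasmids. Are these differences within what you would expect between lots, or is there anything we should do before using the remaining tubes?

Yes, those differences are within normal variation, and you can use the remaining tubes as they are. Your control result is 80% of the certificate value, which is effectively the same for this assay, since pipetting, cuvettes and recovery can easily shift it twofold. Several hundred colonies per assembly, with six out of six correct, confirms that the cells are doing what you need.

The clearer layer is simply dense cells settling as the tube stands, and a gentle flick before pipetting is the right response. Slight differences in colour between lots are also normal.

Keep the tubes towards the back of the −80 °C freezer, thaw each on ice just before use, and avoid refreezing, which costs some efficiency. There is no need to repeat the pUC19 control unless colony numbers drop unexpectedly or the freezer warms up.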